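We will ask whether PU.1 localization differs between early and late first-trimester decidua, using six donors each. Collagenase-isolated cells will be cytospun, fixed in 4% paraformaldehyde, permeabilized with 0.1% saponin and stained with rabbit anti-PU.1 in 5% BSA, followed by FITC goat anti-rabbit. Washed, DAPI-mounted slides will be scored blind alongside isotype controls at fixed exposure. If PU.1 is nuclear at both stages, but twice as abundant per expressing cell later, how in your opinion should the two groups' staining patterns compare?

Indirect immunofluorescence reports where the primary antibody binds. Paraformaldehyde holds PU.1 in place, permeabilization admits the antibodies, and the FITC secondary gives a signal that rises roughly with the amount of accessible antigen. DAPI marks the nucleus, so position and brightness can be judged separately.

Could the secondary itself stick in the cytoplasm and make a nuclear factor look cytoplasmic? To create a false difference, that background would have to rival the specific signal, differ between stages and go unnoticed in the controls. Here both groups receive the same secondary, BSA and washes, which should leave little nonspecific binding. The isotype slides also receive that secondary and are viewed at the same exposure, so any haze it causes will appear there too and will not be scored as PU.1. It gives no reason to expect an apparent relocation.

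The two groups should therefore show the same pattern at different intensities. In expressing cells, mainly macrophages and other myeloid cells, green fluorescence should overlap DAPI, with the cytoplasm near isotype levels. Positive nuclei from the later donors should be brighter, by roughly twofold after background subtraction if the images are not saturated, although individual cells and donors will overlap. That difference will be clearer in measured nuclear intensity than by eye, and it need not raise the proportion of positive cells. Blind localization scoring should return nuclear staining at both stages.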